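What does a repeat actually repeat? Stored antibodies from vaccinated rabbits can give much the same potency when assayed again, while a new cohort given the identical vaccine gives a different value. Nobody knows why, but a comparison with the stored samples alone can invent or hide a difference between vaccines.

In general, repeats that share a starting condition say nothing about how much that condition matters.

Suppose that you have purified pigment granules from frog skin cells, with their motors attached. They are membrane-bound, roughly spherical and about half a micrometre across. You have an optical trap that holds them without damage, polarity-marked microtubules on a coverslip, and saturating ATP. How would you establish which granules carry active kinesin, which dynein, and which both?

Start by finding what could stay fixed.

| Vaccine comparison | Granule assay |
|---|---|
| Vaccine being judged | Granule being classified |
| One cohort | One placement on the track |
| Reassaying its antibodies | Recording further stalls |
| Immunizing afresh | Landing in a new orientation |

The match is in the logic only. The direction of error comes from lipid-coated beads of this size, which often show just one of their two motor types, probably because they keep one small face toward the microtubule. If granules behave similarly, you will find too few with both.

Stalls that all run one way establish only what is engaged in that orientation. Whereas vaccines need new animals, you must keep the same granule. Record several stalls, lift it clear, let it tumble briefly with the trap off, and bring it back to the same microtubule. Frequent switching after tumbling would confirm the suspicion. Score "both" once it has clearly stalled each way. Otherwise continue, counting active placements as your trials: assuming independence, a miss rate under 5% needs six for an even split of directions, and fourteen for a 20:80 split.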